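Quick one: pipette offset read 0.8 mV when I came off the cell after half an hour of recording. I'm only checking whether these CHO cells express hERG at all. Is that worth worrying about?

No, 0.8 mV over half an hour is normal drift, and it is far too small to affect whether you see hERG current. Keep the recording, with no correction needed. If you start seeing more than about 3 to 5 mV, rechloride the pipette wire and check the bath ground.

For your expression check, hold at −80 mV, step to +20 mV for two seconds, then return to −50 mV. A hooked, slowly decaying outward tail, usually larger than the current during the step, is the hERG signature. If a cell is ambiguous, block by 1 µM E-4031 will settle it. Keep pulsing while it washes in, because the channels must open to be blocked.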